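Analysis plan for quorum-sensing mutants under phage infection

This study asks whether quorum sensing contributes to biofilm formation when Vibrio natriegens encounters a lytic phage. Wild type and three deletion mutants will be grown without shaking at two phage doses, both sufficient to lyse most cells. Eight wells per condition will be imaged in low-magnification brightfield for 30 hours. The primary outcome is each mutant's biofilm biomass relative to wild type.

Segmentation will be calibrated on a matrix-null strain infected alongside the others. Lysis can produce large, matrix-independent aggregates specifically in deficient strains, so accepting every dark object could make a defective mutant appear normal.

Because this is unconfirmed in our species, the control will determine whether exclusion is needed. If aggregates appear, we will fix one maximum object area that removes them while preserving mature wild-type colonies, then sum inverted intensity over retained objects in all wells. Reserved infected null wells must score near zero. Matrix labeling will replace filtering if the size ranges overlap.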